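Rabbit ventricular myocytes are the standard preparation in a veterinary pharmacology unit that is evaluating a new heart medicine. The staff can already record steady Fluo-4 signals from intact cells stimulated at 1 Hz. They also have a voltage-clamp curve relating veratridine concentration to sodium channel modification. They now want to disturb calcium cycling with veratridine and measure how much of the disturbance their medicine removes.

Most people would first try the midpoint of the clamp curve. That marks half-maximal channel modification, whereas extra transients require only enough sodium entry to overfill the calcium stores.

A simplified balance shows the likely gap. Suppose modified channels raise internal sodium by q per beat, at frequency f, and excess sodium S clears with time constant τ. Then dS/dt = fq − S/τ, which settles at S = fqτ. When clearance takes many beats, fτ is large and a small q suffices. Prolonged depolarization increases q, and sodium/calcium exchange turns S into calcium loading. Voltage control and pipette dialysis largely remove this gain.

In paced mouse cells, roughly 20 nmol/L can trigger events within minutes, and higher doses can overload cells permanently. Channel potency can thus mislead a hundredfold or more. Even the mouse figure is weakly established, and rabbit action potentials and calcium handling differ, so the unit must locate its own window.

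1. Stain with 1 µmol/L Fluo-4 AM for 30 to 60 minutes. Select steady, event-free cells at 1 Hz, about 10% above stimulation threshold.
2. Acquire unbroken, dimly lit recordings at 20 Hz or more, with stimulus markers. Define N as the number of unstimulated peaks in 50 seconds.
3. Use 20 nmol/L as a first probe. Increase gradually if N stays at zero for several minutes, and retreat if hypercontracture begins. Keep a dose that sustains events without killing cells.
4. Measure N in each cell at the end of baseline, veratridine, veratridine plus medicine, and repeat veratridine periods, each exceeding two minutes.
5. Compute the fraction removed as 1 − (mean N with both)/(mean N with veratridine alone).
6. Verify recurrence without the medicine and reduction by 10 µmol/L ranolazine, and examine the medicine by itself.

Assigning a mechanism still requires separate assays of late current, peak current, and the exchanger.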